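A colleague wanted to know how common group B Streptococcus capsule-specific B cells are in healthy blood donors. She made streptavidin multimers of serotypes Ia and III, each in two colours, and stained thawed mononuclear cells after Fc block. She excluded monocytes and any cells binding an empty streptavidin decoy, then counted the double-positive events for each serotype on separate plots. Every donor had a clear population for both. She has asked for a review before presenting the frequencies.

Most people would check the dump channel, the decoy and the double-positive diagonal, and then approve these counts. All three can look perfect while the frequencies are inflated. Both capsules carry α2,3-linked sialic acid, which some B cells appear to capture through Siglecs. Being B cells, they escape the dump. Because they bind the sugar itself, they ignore the decoy and take up both colours. Her separate plots could count the same cell twice.

She should repeat the stain, adding unlabelled anti-Siglec-9 at 10 µg/mL after the surface markers and before the multimers. Timing is not established, but 15–20 minutes on ice without washing is a reasonable start. She should then count cells bearing exactly their serotype's two colours and report those binding both serotypes separately. Simply deleting these from the old files could discard specific cells that also bind through Siglecs.

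Evidence for the block is limited and supports no correction factor, so she should run split samples with and without it. Cross-reactive cells should decline while single-serotype populations persist.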